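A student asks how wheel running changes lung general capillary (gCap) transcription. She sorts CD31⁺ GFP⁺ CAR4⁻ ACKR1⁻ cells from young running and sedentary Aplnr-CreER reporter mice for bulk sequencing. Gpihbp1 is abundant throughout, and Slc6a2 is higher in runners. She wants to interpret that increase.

Slc6a2 is a venous transcript in young mice.

**1. How could venous cells get in?** Roughly 4% of labeled cells reside in veins and arteries, including large vessels. CAR4 and ACKR1 exclusion largely misses them, and labeled venules share Gpihbp1.

**2. Is her sample therefore 96% pure?** She can only call it gCap-enriched. Tissue counts may skip minute vessels, and she has not measured purity.

**3. What should she do before claiming regulation?** She should pilot CD157⁻ Kit-high gating, validate it through Amigo2 and Gja5 depletion, and then repeat the comparison.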